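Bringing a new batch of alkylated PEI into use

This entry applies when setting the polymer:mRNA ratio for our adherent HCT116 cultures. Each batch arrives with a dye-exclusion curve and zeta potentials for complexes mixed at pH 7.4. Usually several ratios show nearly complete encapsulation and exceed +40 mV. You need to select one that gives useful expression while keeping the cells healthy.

1. Size complexes at two, four and eight times the binding threshold after normal complexation, because fully bound, highly charged particles can still aggregate.
2. Compare viability at equal RNA doses. The lowest ratio may be both brightest and most toxic, probably because micron-sized aggregates settle onto cells.
3. Remix aggregating ratios at pH 5.4, with buffer-only and polymer-only controls. Composition is unchanged, so smaller size with better survival implicates aggregation, without proving it.
4. Adopt a dispersed, tolerated preparation. Try extra polymer first, since acidic mixing can weaken delivery.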